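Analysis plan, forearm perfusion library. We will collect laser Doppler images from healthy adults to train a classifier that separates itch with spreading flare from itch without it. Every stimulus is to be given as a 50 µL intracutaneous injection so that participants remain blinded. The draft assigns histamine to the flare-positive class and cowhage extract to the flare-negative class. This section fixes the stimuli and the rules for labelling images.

The cowhage in this draft goes through a needle. It is nearly flare-free only on spicules, and injected extract flares over roughly ten times the area, probably by reaching deeper mechano-insensitive C-fibres. Our negative class would therefore contain many positives.

We will replace it with β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, each in synthetic interstitial fluid at pH 7.4. Both largely spare those fibres. BAM8-22 may redden the site through mast-cell histamine, which does not disqualify this low dose. Injections, including vehicle, will be at separate sites at least 10 minutes apart.

Scans will be taken at baseline, 1.5 and 3.5 minutes. Area will be the count of pixels above baseline noise times pixel area, using the larger post-injection value. The provisional cutoff of 1 cm² will be checked against vehicle and histamine, since local responses can slightly exceed it. Trials with spreading flare or peak itch below 1 out of 10 will be reviewed. Because published evidence is limited, each stimulus will be piloted before any labels are assigned.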